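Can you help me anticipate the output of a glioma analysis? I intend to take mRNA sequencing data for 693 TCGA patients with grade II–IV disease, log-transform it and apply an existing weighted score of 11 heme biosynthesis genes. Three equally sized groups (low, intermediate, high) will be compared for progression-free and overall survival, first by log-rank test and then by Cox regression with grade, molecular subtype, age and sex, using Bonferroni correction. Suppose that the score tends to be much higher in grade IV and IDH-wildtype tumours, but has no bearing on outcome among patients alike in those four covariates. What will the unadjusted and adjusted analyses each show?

Splitting a continuous score raises the question of whether the boundaries could manufacture an association. That happens when cutoffs are chosen by looking at survival. Yours are prespecified tertiles of 231 patients each, so they lose some information but won't create an effect.

Unadjusted, the high group should have clearly the shortest progression-free and overall survival, and the low group the longest, with log-rank results very likely surviving Bonferroni correction. This is because high scores collect the grade IV and IDH-wildtype tumours. After adjustment, the score's hazard ratios should fall to about 1 and be nonsignificant, while grade, subtype and age remain prognostic. The score marks aggressive disease without adding independent prognostic information.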